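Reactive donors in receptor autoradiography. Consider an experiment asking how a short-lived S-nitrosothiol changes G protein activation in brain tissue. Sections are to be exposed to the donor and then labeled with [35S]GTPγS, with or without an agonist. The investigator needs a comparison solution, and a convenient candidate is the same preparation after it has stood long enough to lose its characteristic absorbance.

Absorbance reports how much donor remains, but it cannot tell whether the remaining solution is inactive. S-nitrosocysteine kept at room temperature in light and air for two days almost abolishes receptor-stimulated binding in rat brain sections. Fresh donor behaves quite differently, strengthening muscarinic responses while weakening those of P2Y12 and lysophosphatidic acid receptors. Against the aged solution, enhancement would be overstated and inhibition could look like enhancement.

Any spent stock must therefore be tested as a treatment. Assign adjacent sections to buffer, fresh donor, aged donor and equally aged vehicle prepared without thiol. Measure basal and stimulated binding for every receptor of interest, and accept the spent stock only if it matches buffer.

Specificity rests on separate evidence. Dithiothreitol at 1 mM during labeling reverses the effects of fresh S-nitrosocysteine and S-nitrosoglutathione. Other fresh S-nitrosothiols give the same pattern, whereas nitroprusside and 8-bromo-cGMP do not.

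For routine work, omit the spent stock, compare with buffer, and include both thiol reversal and several freshly prepared donors.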